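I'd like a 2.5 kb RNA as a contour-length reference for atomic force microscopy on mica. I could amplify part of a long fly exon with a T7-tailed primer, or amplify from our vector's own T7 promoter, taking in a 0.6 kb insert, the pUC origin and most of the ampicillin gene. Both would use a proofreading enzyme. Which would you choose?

Your second option makes up its length from neighbouring functional DNA. Templates of equal size needn't give equal products, because a polymerase can meet accidental stop signals along the way, and amplification faithfully preserves them.

The pUC origin can behave this way with T7 polymerase, ending roughly half the transcripts, probably at a terminator-like sequence. Whether your orientation does so would need testing. If it does, your images will contain a second, shorter population that drags down the mean contour length and looks like breakage on the mica.

I would take the fly exon, which keeps the origin out of the polymerase's path altogether. Check that the primer supplies the only T7 promoter. The exon is untested too, so transcribe a little, treat with DNase, and look for a lone 2.5 kb band on a denaturing gel before imaging.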